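A bacterial sample whose average Raman spectrum barely changes under an antibiotic is easily mistaken for a resistant one. Near the inhibitory dose, however, susceptible cells can shift this chemical fingerprint in opposite directions, cancelling in the mean.

Calcium imaging of inner-ear hair cells has a related weakness. The top of the cell stays bright when calcium falls, probably because organelles trap the dye, so including it understates the fall. Both measurements merge parts that behave differently.

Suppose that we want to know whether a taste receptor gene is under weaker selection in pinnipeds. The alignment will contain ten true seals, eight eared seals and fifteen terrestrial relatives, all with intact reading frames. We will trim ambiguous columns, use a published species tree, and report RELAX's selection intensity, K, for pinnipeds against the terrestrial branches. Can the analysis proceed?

One parameter is being asked to describe two long-separated groups. In any such summary, an unchanged part weakens the signal and an opposing part subtracts from it. A family that retains constraint would act like the bright cell top, while one under intensified selection would resemble the bacteria shifting the other way. Either could conceal relaxation in its sister family.

In RELAX, moreover, the outcome need not be a null. One family can produce a significant pooled K above 1, meaning intensification, while the other is significantly relaxed. The plan therefore needs a run for each family, even with intact genes, since relaxation can precede loss. Label that family's tips and internal branches as test, leave the other unlabelled, and name the same terrestrial reference each time. Correct for multiple testing, and accept the pooled K as a summary only if both estimates lie on the same side of 1.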